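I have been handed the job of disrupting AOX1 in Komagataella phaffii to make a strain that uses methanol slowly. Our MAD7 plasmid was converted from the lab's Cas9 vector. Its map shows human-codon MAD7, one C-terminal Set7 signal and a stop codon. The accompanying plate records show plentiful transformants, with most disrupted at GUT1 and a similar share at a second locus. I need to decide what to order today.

Ordinarily I would keep the nuclease cassette and change only the spacer, which goes wrong when MAD7 has inherited Cas9's SV40 nuclear localization signal. That can lower editing tenfold or more in this yeast. But this plasmid already carries Set7, and the records show that it works with this coding sequence. I have nothing to rebuild.

I will order two 21-nucleotide AOX1 spacers beside protospacer adjacent motifs starting with three thymines, clone them into the existing vector, and sequence slow growers on methanol to find a frameshift.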